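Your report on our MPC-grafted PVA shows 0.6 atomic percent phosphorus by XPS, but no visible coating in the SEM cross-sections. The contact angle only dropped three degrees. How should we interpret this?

The likeliest interpretation is that MPC is present as a thin layer, which may be just what you want if the aim is to limit fibrosis. A smooth brush a few nanometres thick can do that while barely changing the contact angle. The three results are compatible, but they don't yet establish a continuous coating.

Pure poly(MPC) contains about 5.3 atomic percent phosphorus, excluding hydrogen, so 0.6 corresponds to roughly a tenth of the material in the outer 5 to 10 nm. That could be short or sparse chains, patches, or graft mixed into the PVA. Drying can also bury the hydrophilic groups, so XPS may understate what is exposed in water.

The other two measurements say little about coverage. Ordinary cross-sectional SEM would miss a dried layer of a few tens of nanometres, especially with so little contrast between polymers. PVA is already hydrophilic, and three degrees is within typical measurement scatter.

The first thing to check is that the phosphorus belongs to attached MPC. Look in the existing spectra for quaternary nitrogen near 402.5 eV, at roughly one to one with phosphorus. Phosphorus without that nitrogen, especially alongside sodium, suggests buffer residue. Then compare with plain PVA and a control exposed to MPC without initiation, all washed in water for several days. A signal that persists only in the grafted sample supports attachment, while a falling signal suggests trapped monomer or free polymer.

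To judge coverage, measure several spots on three pieces, using ToF-SIMS imaging if you need finer detail. Check by optical profilometry that they are no rougher than plain PVA. Captive bubble angles are more relevant than drops in air, although both surfaces may still read alike. The deciding test is function, such as fibrinogen adsorption or wet friction against plain PVA. Since PVA already fouls little, include a protein-binding positive control. For fibrosis, compare capsules in animals, as wetting and adsorption won't reliably predict them.

If performance improves and survives washing, the graft may be sufficient as it is. Otherwise, improve deoxygenation first, then try raising MPC towards 0.5 M or increasing surface initiation. If coverage stays poor, surface-initiated ATRP offers better control, with 50 mM free initiator to 0.5 M MPC keeping chains near ten units. Don't chase a visible layer or complete wetting on an implant, since micrometre growth can provoke more fibrosis than bare PVA, probably by roughening it. For now, we should describe it as a low level of surface phosphorus consistent with a thin MPC graft, with coverage unconfirmed.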